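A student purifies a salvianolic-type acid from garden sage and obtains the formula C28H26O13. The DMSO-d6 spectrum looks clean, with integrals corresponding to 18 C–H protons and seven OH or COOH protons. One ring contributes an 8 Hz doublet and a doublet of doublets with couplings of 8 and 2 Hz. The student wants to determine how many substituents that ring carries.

Spectra like this arise when an individual C–H signal broadens into the baseline while its neighbours stay sharp. Exchange between conformations or hydrogen-bonded states is a plausible but untested cause.

**1. Why is it premature to call the ring tetrasubstituted?**

The visible count is only a minimum. Missing H equals formula H minus observed C–H minus exchangeable H, or 26 − 18 − 7 = 1. The unpartnered 2 Hz splitting points to an unseen meta proton, which would make the ring 1,2,4-trisubstituted.

**2. Which experiment should come next?**

The student should put a few microlitres of D2O into the same sample and count again against a sharp one-proton signal. Exchangeable peaks will fade, but the aim is to find new peaks, however broad. Experience with this remedy is limited, so the check is whether the formula now balances.

**3. Would an absent HSQC cross-peak rule out the third proton?**

It would not, because cross-peaks and carbon signals can also vanish at room temperature. If gaps remain, the student should acquire HSQC and HMBC near 328 K before assigning the ring.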